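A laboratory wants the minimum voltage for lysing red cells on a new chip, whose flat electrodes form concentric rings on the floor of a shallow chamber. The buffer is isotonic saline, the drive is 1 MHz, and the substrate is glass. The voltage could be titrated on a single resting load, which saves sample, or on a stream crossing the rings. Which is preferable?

The electrodes lie in one plane, so exposure depends on position, and the field itself can change that position. Under such conditions, objects repelled by strong fields find their own shelter. Over straight fingers, negative dielectrophoresis leaves resting cells on the electrode centres, unharmed by voltages that wholly lyse a moving suspension. Rings probably offer similar shelter, which would inflate a resting estimate. Circles of survivors along the ring midlines would confirm it.

The stream is the sounder choice, since it carries cells across the edges. Begin near 1–2 mm/s at the highest voltage, and compare outlet with inlet after several transit times. Exclude trapping over the rings and temperatures approaching 50 °C. Reduce the drive by 1 V per run until cells survive the passage, then repeat at other speeds, expecting faster flow to need more voltage.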